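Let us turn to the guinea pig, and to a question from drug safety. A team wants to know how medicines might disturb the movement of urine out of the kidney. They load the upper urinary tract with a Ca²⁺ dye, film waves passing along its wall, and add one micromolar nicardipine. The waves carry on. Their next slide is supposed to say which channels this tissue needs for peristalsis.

Those flashes arise as cells depolarise and admit Ca²⁺, and the dye looks the same whichever channel let it in. You learn about channels only through what your drug actually blocks. Nicardipine may leave Cav1.3, a less sensitive L-type channel, partly working. Its relative isradipine can inhibit T-type channels as well. In mouse renal pelvis, the first can spare waves and the second erase them at the same dose. We don't yet know which explanation holds, or whether guinea pigs behave likewise.

So find out. Give separate preparations nicardipine, isradipine, vehicle, or the selective T-type blocker TTA-A2. Go from one nanomolar to ten micromolar in tenfold jumps, waiting ten minutes and recording five each time. Count waves, measure their travel, and watch for contractions even when the image goes dark.

If both dihydropyridines suppress waves below one micromolar, you have support for L-type dependence. If just isradipine does, say "isradipine-sensitive" and leave its target open. If TTA-A2 works, T-type channels probably contribute. And if waves carry on, you still haven't ruled L-type channels out.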